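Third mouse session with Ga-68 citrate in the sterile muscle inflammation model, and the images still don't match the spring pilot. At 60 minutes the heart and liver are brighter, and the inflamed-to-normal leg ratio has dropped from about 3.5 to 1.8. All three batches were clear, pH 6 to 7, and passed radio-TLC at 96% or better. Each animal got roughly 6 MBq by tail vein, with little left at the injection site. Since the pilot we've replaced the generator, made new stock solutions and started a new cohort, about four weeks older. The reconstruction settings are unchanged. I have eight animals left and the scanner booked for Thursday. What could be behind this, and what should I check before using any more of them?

My best bet is the new citrate stock. Too little citrate allows hydrolysis and faster transferrin binding, brightening liver and blood, and TLC can miss this. Before Thursday, I'd check these in order:

- Compare the salt, hydrate and final concentration with the pilot, then remake the stock.
- Run old and fresh preparations beside plain eluate and neutralised, citrate-free eluate. If either control passes, your TLC is misleading. On paper in aqueous acetate, some free gallium can run with the product, inflating purity. This varies between labs, so check for eluate counts there and, if present, retest on iTLC-SG. Bright spleens also suggest colloid.
- Compare the generators' acid strength and elution volume, check breakthrough, and pre-elute on Wednesday.
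- Compare each leg's SUV with the pilot. If only the inflamed leg changed, check the irritant and induction interval.

On Thursday, scan two mice with fresh tracer at 60 and 120 minutes. If heart and liver normalise but contrast doesn't, investigate the inflammation before using the other six.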